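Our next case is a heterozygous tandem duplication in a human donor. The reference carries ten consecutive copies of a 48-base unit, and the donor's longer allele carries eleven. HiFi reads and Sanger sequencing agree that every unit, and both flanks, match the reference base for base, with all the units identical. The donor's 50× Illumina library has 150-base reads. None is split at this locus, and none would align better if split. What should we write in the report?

Ordinarily, I would stop you from blaming the repeat straight away. When copies differ, or the join creates new sequence, short reads could reveal the duplication, and their silence often means that few were sequenced correctly there. When you don't know which situation you face, you measure both the distinctiveness of the junction and its error-free coverage on an accurate allele.

But look at what we were given. The allele is already established by two methods, and it adds one whole, exact unit to a perfect array much longer than a read. There is no distinctive junction for the sequencer to have missed. The familiar explanation is right, so let's work through it.

First, compare the lengths. Ten units make 480 bases, and eleven make 528. A read of 150 bases cannot touch both flanks of either allele, so no single read can count the units.

Second, consider where a read can fall. If it enters the array from the left, it contains reference flank followed by reference units. The same holds on the right. If it lies wholly inside, it contains a little over three units, a stretch that also occurs in the reference wherever in the unit it begins.

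Third, ask what the aligner does. Each correctly sequenced read already has a perfect, continuous match. Splitting it cannot raise the score. We therefore predict no support of either kind, which is what we have. Deeper or cleaner sequencing at this read length would not change that.

Fourth, decide whether the call stands. It does, because the long reads and the Sanger sequence establish the extra unit, and the short reads contradict neither.

Finally, write the report. State that the donor has a confirmed heterozygous 48-base duplication, which yields no split-read evidence because it lies within a perfect repeat longer than the reads. To test relatives, size a PCR product spanning the array or use long reads.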